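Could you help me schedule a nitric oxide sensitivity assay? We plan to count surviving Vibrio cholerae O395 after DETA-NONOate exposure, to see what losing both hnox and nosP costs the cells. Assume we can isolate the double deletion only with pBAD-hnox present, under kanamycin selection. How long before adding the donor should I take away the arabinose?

Most people would wash out the inducer and wait several doublings, assuming that the double deletion is lethal. That risks leftover protein masking a small effect, and the assumption is wrong here. Once cured of its plasmid, this mutant grows much like wild type. Expect a modest survival defect at high donor doses.

1. Grow it through a few days of transfers in LB lacking kanamycin and arabinose, alongside the parent with the same plasmid.
2. Replica plate around 100 colonies of each to identify clones that have lost resistance.
3. Sequence the mutant on both sides of curing and report everything you find. The characterized strain has a small accidental deletion in nadC, though restoring that gene leaves its growth unchanged.
4. Add back any damaged gene, confirm expression and measure growth. Delete it separately as well, and test that strain with the donor.

For the survival counts, use your verified null, wild type and the two single mutants, and leave kanamycin and arabinose out of every culture.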